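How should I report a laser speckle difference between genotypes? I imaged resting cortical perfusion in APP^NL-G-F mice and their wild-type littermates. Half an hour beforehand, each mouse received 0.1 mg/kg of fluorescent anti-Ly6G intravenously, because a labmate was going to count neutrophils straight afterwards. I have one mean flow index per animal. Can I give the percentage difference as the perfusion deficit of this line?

**Best answer:** Most people would compare the means, trusting identical injections to cancel. However, even this non-depleting dose can raise flow in amyloid mice, probably by loosening neutrophils stuck in capillaries. Wild-types have few stalls to clear, so the gap narrows.

Call your figure the deficit after anti-Ly6G, and say it probably underestimates the untreated one. For that, image mice before injection. Evidence is limited and labs disagree, so check by recording both genotypes before and after your dose, alongside vehicle controls, and testing whether their responses differ.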